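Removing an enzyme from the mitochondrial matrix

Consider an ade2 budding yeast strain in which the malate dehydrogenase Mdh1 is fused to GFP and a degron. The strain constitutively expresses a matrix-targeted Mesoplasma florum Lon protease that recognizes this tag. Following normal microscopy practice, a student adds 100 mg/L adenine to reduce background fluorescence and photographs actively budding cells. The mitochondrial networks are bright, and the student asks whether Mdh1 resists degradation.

These images cannot show resistance, because the protease produces detectable loss in ade2 cells only after adenine runs short and growth slows. The supplement that cleans up the background also prevents depletion. The student should inoculate a fresh colony into synthetic medium containing 19 mg/L adenine, shake it at 30°C for 16–18 hours, and examine it without back-dilution. Reddening signals adenine exhaustion. Degradation is then judged against equally aged cultures lacking either the protease or the degron. The mechanism is unknown, but a parallel high-adenine culture tests the dependence directly.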